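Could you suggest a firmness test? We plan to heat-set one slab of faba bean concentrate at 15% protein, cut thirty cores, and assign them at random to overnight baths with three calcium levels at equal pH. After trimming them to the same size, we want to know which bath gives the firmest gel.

You are comparing groups on a property that internal structure can influence, which misleads when the groups differ in that structure. Ancient ancestry can similarly seem commoner in rarely reshuffled parts of a genome, probably because its longer segments are easier to detect there.

In protein gels, calcium added before cooking can thicken the mixture and trap air. Heat coarsens the bubbles, and the voids probably contribute to softness that gets blamed on the network. Your calcium arrives after setting, however, and random assignment spreads any existing holes among the baths.

Ordinary compression will therefore do. Bring the cores to one temperature, compress each at the same speed to the same strain, and compare mean peak force across the baths.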